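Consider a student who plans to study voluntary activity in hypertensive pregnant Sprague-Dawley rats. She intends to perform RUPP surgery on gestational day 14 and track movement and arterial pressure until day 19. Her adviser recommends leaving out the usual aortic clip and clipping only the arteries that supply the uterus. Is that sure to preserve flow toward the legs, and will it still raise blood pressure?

Yes. Clipping both uterine and both ovarian arteries preserves aortic flow and raises blood pressure about as much as conventional RUPP does.

The conventional operation would confound her measurements. Its aortic clip has a gap of 0.20–0.23 mm, and in these dams even a 0.23 mm silver clip reduces downstream flow by approximately 85% in the first minutes. The familiar figure of 35–40% greatly understates this initial restriction. Because the hindquarters are affected along with the uterus, a dam that moved less might simply have ischemic legs.

The selective operation has the same heavy cost to the pregnancy. Both procedures reduce litter size by more than half, and neither ensures proteinuria or fetal growth restriction. The student should therefore count surviving fetuses and measure any other feature she wishes to report.

On day 14, she should leave the aorta untouched and fit a clip with a 0.10 mm gap to each of the four arteries. She should then compare activity and pressure with sham-operated dams as planned.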